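A mouse hippocampus can stain almost normally for a receptor's RNA while many of its neurons, after a targeted deletion, lack that receptor's currents. The animal even performs normally in tasks. Stained cells probably mask their neighbours, and the unaffected neurons may suffice for behaviour.

In a test tube, the protein APC speeds the tagging of β-catenin for destruction. With fully active kinases, however, much gets tagged anyway, so strong and weak APC variants look similar. In each case, an output near its limit conceals differences underneath.

Exercise.

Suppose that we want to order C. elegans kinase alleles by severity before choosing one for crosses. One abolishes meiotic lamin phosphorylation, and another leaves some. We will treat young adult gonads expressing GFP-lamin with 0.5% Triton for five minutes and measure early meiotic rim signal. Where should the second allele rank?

Solution. A graded loss is being judged by an endpoint that may be easy to reach. Leftover phosphorylation could sustain extraction as leftover neurons may sustain behaviour, while detergent, like the unrestrained kinases, pushes hard regardless. Expect the first allele to resist, while the second may rank misleadingly beside wild type.

Partial mutants can extract normally yet fail to shift lamin inward at meiotic entry. Before ranking, therefore, image unextracted gonads in equatorial confocal planes and calculate background-subtracted rim-to-interior ratios. Divide each gonad's transition-zone mean by its mitotic mean. Provisionally class an allele as partly defective if this value rises toward 1 despite normal extraction.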